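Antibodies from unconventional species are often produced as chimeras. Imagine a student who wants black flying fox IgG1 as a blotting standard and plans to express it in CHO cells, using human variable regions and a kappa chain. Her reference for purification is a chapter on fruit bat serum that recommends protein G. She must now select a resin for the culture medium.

Serum preferences do not exclude a resin for an individual antibody. Although serum IgG from this bat family can favour protein G, the recombinant IgG1 purifies on either A or G, and the protein A product is at least as active in antigen ELISA. Why should both capture it? The best guess is that its Fc retains most of the contacts they use on human IgG1. An Fc from another little-known species warrants a recovery comparison on small columns of each. This student should select protein A.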